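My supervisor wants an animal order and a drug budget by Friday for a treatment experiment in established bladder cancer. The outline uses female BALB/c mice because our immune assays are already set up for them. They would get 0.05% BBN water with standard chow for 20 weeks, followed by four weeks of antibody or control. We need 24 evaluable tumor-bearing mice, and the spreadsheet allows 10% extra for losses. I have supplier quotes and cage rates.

I will recommend switching to C57BL/6 males, or redefining this as an upper tract cancer experiment, before we spend anything. With this exposure and feed, BALB/c females mostly develop invasive urothelial carcinoma in the renal pelvis or ureter. Only about one in five, at best, would have the bladder cancer we mean to treat, and many could die before the first dose.

If we keep the females, I need to budget as follows.

First, I will size the order for upper tract disease. Assuming that about two thirds remain evaluable and roughly 85% of those have tumors, I need 24 ÷ (2/3 × 0.85), or about 43 mice. These assumptions are weakly established, so a pilot with our vendor and feed comes before the main purchase. I cannot carry them over to another dose or duration.

Second, treatment must finish near week 17, with the pilot guiding its start. I will cost checks of weight, hunching, and hematuria from month one, since tumors can invade by around week eight.

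Third, I will pay for histology on the bladder, both kidneys, and the whole of each ureter from every mouse, unscheduled deaths included. Tumors are often one-sided, and normal-looking pelves and ureters still need cutting. I also need untreated controls, because the other side of an exposed mouse has DNA damage too.

Fourth, I will reserve one chow and record it. A purified diet can change where tumors form, which would undo my arithmetic.

Fifth, the protocol will list upper tract carcinoma as the leading explanation for wasting or death, pending necropsy. I will check for invasion and normal drinking, and pursue alternatives if either is missing. Kidney failure from obstruction is only a possible mechanism.

Finally, I will tabulate each site separately. Upper tract incidence is left positives plus right positives minus bilateral cases, over mice examined. Including unexamined deaths as negatives and then as positives gives the range, and I will use the pilot's range to revise the order and the antibody budget.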